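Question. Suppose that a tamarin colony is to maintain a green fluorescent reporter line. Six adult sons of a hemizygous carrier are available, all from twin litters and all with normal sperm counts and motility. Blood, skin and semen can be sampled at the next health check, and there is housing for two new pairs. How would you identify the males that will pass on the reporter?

Model answer. Poor semen quality is the usual concern in a transgenic line, but these males have normal counts and motility.

More relevant is that each individual to be classified was once connected to another possible source of the marker. Whenever a marker can travel, finding it somewhere does not show that it was made there. Neurobiologists meet this when they briefly label new proteins in cell bodies and find signal in distant axons, possibly delivered by fast transport.

Tamarin twins exchange blood stem cells before birth. A carrier twin could therefore supply signal to a brother's samples, and a pairing would be wasted on a male with nothing to transmit.

In marmosets, such a non-carrier can show substantial sperm fluorescence although his sperm DNA tests negative. The evidence is slight, and in tamarins it is a possibility to check. Culture each male's skin fibroblasts, freeze and thaw them, and regrow them for at least five days to deplete blood-derived cells. Run transgene and host-gene PCR on these and on sperm, beside known positives and negatives. Retest disagreements with purified sperm, and pair only males positive in both.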